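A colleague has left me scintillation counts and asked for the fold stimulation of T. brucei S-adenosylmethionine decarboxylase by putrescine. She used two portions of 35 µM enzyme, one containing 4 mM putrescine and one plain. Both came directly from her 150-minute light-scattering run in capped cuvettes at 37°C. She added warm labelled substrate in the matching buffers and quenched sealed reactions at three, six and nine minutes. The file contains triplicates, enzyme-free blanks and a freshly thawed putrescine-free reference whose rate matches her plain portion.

Counts like these come from labelled CO₂ that is released between substrate addition and the acid quench, then caught in a trap. They reflect whatever state the enzyme was in during those few minutes. I therefore need to know whether the treated protein had already settled into its stimulated state.

It might not have if she had taken enzyme stored without putrescine and dropped it straight into the assay. This protein appears to need a long exposure even to millimolar putrescine, and a short reaction started that way risks giving too low a ratio. The usual protection is about two hours at 37°C for both arms, with substrate added afterwards.

Her samples, though, had just spent 150 minutes at that temperature in the scattering instrument, one with putrescine throughout and neither with substrate. That covers the time reported to give maximal activity. The matching buffers kept the activator from being diluted at the start. The plain portion also agrees with the fresh reference, so the warmth has not shrunk my denominator. I can do the ordinary calculation.

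1. I will subtract the corresponding enzyme-free blank from every count.
2. I will plot corrected counts against reaction time for each portion and confirm that the points lie in the linear range.
3. I will fit a slope to each, using the triplicates to estimate its standard error.
4. I will divide the putrescine slope by the plain slope. Enzyme amount, label and counting conditions are shared, so the conversion factors cancel.
5. I will estimate the ratio's relative error as the square root of the sum of the two squared relative errors, provided both are small.

I'll send her that ratio with the substrate concentration and the sample history. It describes stimulation at one substrate concentration, so I won't label it a change in kcat/Km. She needs no additional incubation or repeat experiment.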